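A rehydration score is supposed to show how much of a drink the body keeps. Calculated as intake minus urine, it also includes water lost in stool. Concentrated milk drinks can increase that loss, and so win undeservedly. In general, ranking by a total can reward the wrong contributor.

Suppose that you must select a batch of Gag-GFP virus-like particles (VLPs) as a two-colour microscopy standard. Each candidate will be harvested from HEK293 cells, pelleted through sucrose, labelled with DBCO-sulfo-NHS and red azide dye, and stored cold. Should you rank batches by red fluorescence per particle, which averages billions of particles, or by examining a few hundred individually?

The first option treats a combined quantity as the property of one component, which gains credit for whatever the others add.

| Role | Rehydration | Labelling |
|---|---|---|
| Total | Intake minus urine | All bound dye |
| Wanted part | Water retained | Dye on VLPs |
| Hidden part | Stool water | Dye on co-purified extracellular vesicles |
| False winner | Poorly absorbed drink | Vesicle-rich batch |

You could thus select the brightest batch and find few two-colour particles in it. Unlike stool, the vesicles are hard to collect separately, so they must be distinguished within the mixture.

VLPs and vesicles share an origin but differ sharply in reactivity. The vesicle minority can hold nearly all the dye, leaving around 5% of VLPs detectably red even at 900 dyes per particle.

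Choose individual imaging. Treat red and green peaks more than about 200 nm apart as separate objects, and rank by double positives divided by all green particles. Test whether mock-transfection vesicles, matched in concentration, culture history and labelling, explain the bulk signal. If vesicles dominate the dye in every batch, try supplying the second colour genetically.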